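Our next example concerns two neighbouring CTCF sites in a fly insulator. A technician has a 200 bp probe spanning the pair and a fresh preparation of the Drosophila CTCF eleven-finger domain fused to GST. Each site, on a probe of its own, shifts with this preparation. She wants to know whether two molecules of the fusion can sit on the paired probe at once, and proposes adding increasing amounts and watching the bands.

The isolated fingers of fly CTCF can miss sites that the full-length protein binds. That matters when you screen untested sequences and want to interpret an absent shift. There you would use full-length GST-CTCF made in E. coli and regard a fingers-only negative as undecided.

But look at what our technician already has. Both sites shift with the very preparation she intends to use. Neither is being missed, so her plan is sound and she needs no new construct. Indeed, the smaller fusion is useful for separating singly and doubly occupied DNA.

She should hold the probe concentration constant, increase the protein stepwise and run the mixtures on a cold native gel. Alongside them go GST alone, an unrelated probe and a single-site probe. One bound molecule should give a first shifted band, and two should give a slower band as the protein rises. She can confirm that assignment by mutating either motif, which should remove the slower band. That answers her question about the purified fusion, while occupancy in a living fly remains a separate experiment.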